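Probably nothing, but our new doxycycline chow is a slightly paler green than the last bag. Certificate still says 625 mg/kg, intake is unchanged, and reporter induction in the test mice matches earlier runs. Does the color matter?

No, a slightly paler green doesn't matter here. The color is a food dye added so that people can tell medicated chow from the ordinary diet, and its shade varies between batches with the base ingredients and pelleting conditions. It isn't a measure of doxycycline content.

You've also already done the check that counts. The stated dose is the same, the mice are eating the same amount, and matching reporter induction shows that they're getting enough active drug. Go ahead and use the bag as usual, with no extra assay or dose adjustment.

Note the lot number and the date you switched, and store it sealed, cool, dry and dark, following the supplier's expiry date. Replacing the chow in the hoppers about weekly will keep it fresh.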